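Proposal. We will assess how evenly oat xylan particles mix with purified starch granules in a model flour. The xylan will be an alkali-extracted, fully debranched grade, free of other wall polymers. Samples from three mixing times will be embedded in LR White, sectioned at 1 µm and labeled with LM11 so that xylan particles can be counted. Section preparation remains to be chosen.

Review. Resin often raises fears of poor antibody binding, but LR White is a hydrophilic acrylic routinely used for this work.

The count depends on recognition of a single kind of site, and such counts run low when something sits over it. One antibody underreports the receptor Siglec-1, for example, because the receptor is engaged with sugars on its own cell. Likewise, xylan just beneath differentiated oat aleurone escapes LM11 even after arabinofuranosidase, and appears after urea and NaOH, probably because acetyl esters are cleaved.

Such concealment requires side groups or surrounding wall material, and these particles have neither. Alkaline extraction hydrolyzes the esters, debranching removes the arabinose, and no other wall polymer remains. Pretreatment would have nothing to strip away. I recommend ordinary labeling, with 30 minutes in 1% BSA followed by LM11 for an hour at room temperature and overnight at 4 °C.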